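Dear colleague,

An alteration aimed at one function often takes a second with it, and the first gets blamed for everything.

A yeast complex that recognises replication origins has a mutant used to stop its ATP consumption. Under stringent conditions the mutant also binds DNA poorly, so consuming ATP looks more essential than it is.

Likewise, swapping tyrosine for phenylalanine in a bacterial kinase's tail should merely prevent phosphorylation. It probably breaks a contact between subunits too, and can reverse the apparent effect on polysaccharide production. Both tools do two jobs. Now to your proposal.

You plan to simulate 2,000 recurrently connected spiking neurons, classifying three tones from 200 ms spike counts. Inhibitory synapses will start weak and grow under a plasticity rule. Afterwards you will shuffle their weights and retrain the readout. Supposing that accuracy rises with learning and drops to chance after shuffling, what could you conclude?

Your shuffle is the mutant. It is meant to remove learned structure, but it can also leave heavily driven cells with too little inhibition, probably destabilising activity. You would credit that damage to connectivity, when stronger inhibition overall might explain the improvement.

A collapse would show only that those weight values need their arrangement. To learn whether the gain needs it, draw a fresh network from the initial distribution and never train it. Multiply its inhibitory weights by the final inhibition-to-excitation ratio divided by the initial one. Check that rates, irregularity and correlations resemble the trained network's, then fit a new readout. Such a control can recover nearly all the gain, so claim a benefit from structure only for the margin by which your trained network beats it.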